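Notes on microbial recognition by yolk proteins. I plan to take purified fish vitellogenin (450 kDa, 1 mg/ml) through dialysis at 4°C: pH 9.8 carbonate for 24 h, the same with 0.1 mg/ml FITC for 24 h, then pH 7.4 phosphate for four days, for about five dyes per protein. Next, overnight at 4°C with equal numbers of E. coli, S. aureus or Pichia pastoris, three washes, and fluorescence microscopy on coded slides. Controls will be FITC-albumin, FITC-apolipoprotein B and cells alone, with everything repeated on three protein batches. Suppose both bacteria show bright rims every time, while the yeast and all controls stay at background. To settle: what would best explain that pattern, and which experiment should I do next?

The best explanation is that vitellogenin binds surface components of both Gram-negative and Gram-positive bacteria, with no detectable binding to Pichia under these conditions. Next I should identify the ligands by competition, preincubating the labelled protein with graded amounts of lipopolysaccharide, lipoteichoic acid or peptidoglycan. Yeast mannan will be the expected negative, and excess unlabelled vitellogenin will test saturability.

Rims place the protein at the cell envelope, and three batches make a preparation accident unlikely. Could the alkaline labelling have created the binding? Two days at pH 9.8 in the cold is fairly mild, and five dyes modify only about 2% of a rough 250 to 300 lysines. Damage would more probably weaken binding or cause general stickiness and clumps than produce clean rims on bacteria alone. Labelled albumin and apolipoprotein B also stay dark, so neither the dye nor being a labelled lipid-binding protein is sufficient. I can treat the binding as vitellogenin's own.

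If separate envelope ligands are responsible, lipopolysaccharide should dim the E. coli rims, and lipoteichoic acid or peptidoglycan the S. aureus rims.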